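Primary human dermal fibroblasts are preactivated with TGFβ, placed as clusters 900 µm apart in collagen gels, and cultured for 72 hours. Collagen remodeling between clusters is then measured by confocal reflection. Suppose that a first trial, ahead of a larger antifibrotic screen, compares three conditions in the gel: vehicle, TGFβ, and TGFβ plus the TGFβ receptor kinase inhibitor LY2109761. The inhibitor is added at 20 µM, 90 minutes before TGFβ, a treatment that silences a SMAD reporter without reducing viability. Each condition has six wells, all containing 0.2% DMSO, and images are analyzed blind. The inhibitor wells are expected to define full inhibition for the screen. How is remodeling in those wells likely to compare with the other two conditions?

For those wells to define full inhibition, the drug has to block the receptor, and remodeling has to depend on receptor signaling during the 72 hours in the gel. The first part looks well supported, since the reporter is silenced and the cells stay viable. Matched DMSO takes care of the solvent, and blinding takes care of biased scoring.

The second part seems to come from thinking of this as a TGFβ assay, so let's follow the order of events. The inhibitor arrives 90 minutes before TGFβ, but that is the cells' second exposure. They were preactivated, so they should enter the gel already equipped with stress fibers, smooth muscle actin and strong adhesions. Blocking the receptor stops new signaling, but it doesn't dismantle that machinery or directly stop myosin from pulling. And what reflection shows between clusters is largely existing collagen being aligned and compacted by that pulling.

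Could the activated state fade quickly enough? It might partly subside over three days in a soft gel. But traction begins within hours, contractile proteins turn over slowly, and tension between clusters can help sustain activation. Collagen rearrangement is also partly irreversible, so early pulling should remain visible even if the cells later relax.

Any such carryover would appear in the vehicle wells too, though. For the drug wells to fall to that level, a third condition must hold: the compound must not promote remodeling itself. At 20 µM I can't assume a kinase inhibitor is selective, and disturbing other kinases can activate pathways as well as silence them. Neither the reporter nor viability measures traction, so both could look perfect while the drug makes cells pull.

Whether that really happens can't be worked out from this design. The answer comes from limited experimental evidence on LY2109761, whose dose response in this kind of assay tends to be U-shaped. Low micromolar doses suppress remodeling, whereas about 20 µM induces it through MEK–ERK while SMAD stays off. The responsible target is unknown, and the turning point may vary between cultures. Strong remodeling also usually needs continued stimulation, so vehicle should be fairly low despite preactivation.

My prediction is therefore remodeling close to TGFβ alone and clearly above vehicle. I'd add inhibitor-only wells, where a rise over vehicle would expose the stimulation, and test about 2 and 5 µM with TGFβ to find a usable inhibition control.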